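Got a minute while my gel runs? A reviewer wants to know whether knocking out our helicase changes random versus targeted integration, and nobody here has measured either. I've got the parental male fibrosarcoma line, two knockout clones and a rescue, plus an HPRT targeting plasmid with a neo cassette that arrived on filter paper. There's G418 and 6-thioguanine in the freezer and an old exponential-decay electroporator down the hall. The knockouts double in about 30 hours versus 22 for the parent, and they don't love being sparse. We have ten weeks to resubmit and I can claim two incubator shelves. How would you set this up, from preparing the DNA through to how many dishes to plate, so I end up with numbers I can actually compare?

I'd measure both from the same electroporations: G418-resistant colonies give total integration (nearly all random), and G418 plus 6-thioguanine (6-TG) gives targeting, since male cells have one HPRT copy. Expect one targeted event per several hundred to several thousand integrants, possibly fewer with pre-cut DNA, so most cells go to double selection.

- In weeks 1 and 2, elute the paper in 50 µL TE, transform, maxiprep and sequence. Keep some circular. Linearize the rest outside the arms (within the homology for an insertion vector), precipitate and resuspend at 1 µg/µL. For an insertion vector, also clone an I-SceI site into the homology, since cutting inside the cell may target better. Meanwhile, run kill curves on all four lines (200 to 800 µg/mL G418, 2 to 15 µg/mL 6-TG). Check now that none already carries neo, especially the rescue, or you'll need another cassette. Clear existing HPRT mutants with four days in HAT, then two in HT.
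- In week 3, pilot the parent and one knockout. Try 10 million cells and 10 to 20 µg DNA in 0.8 mL PBS, using a 4 mm cuvette at 250 V and 950 µF. Adjust voltage for about 50% survival. For an insertion vector, compare 10 µg each of pre-cut donor, uncut donor, and circular donor plus 13 µg of a neo-free nuclear I-SceI plasmid, matching total DNA with empty vector. Pre-cutting may give only a third as many colonies, possibly because linear DNA is degraded. Use whichever targets best for all lines.
- In weeks 6 and 7, run three independent experiments with all four lines, leaving time for colonies and PCR across both junctions.

Per line and experiment, start with three pooled cuvettes and these 10 cm dishes:

- Plate three each at 300 and 1,500 cells without drug for plating efficiency.
- Plate three at 200,000 cells for G418 alone.
- Spread the rest over 15 for double selection.

That's about 290 dishes overall, so check shelf space. Add G418 at 48 hours and 6-TG around day 7, once residual HPRT has decayed. Use 30% conditioned medium for every line to help sparse cells, and stain at matched colony size, allowing knockouts about a third longer. Pick some double-resistant colonies for PCR first.

Report random integrants per viable cell and targeted over total integrants, correcting for cells plated. The ratio largely cancels plating differences. Aim for at least 30 targeted colonies per line, scaling from the pilot, and report zeros as upper limits.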